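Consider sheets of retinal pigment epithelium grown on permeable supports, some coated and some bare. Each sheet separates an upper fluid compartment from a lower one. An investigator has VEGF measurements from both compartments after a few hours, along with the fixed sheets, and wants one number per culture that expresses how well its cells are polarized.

Recovered VEGF equals what entered a compartment minus what was retained or cleared. Coatings may retain basal VEGF, and brief sampling may miss apical clearance. These mechanisms are unproven, but polarized cells on coatings can yield flat or inverted ratios, making VEGF only supporting evidence.

A membrane protein is measured in place, avoiding those terms. Therefore, stain cross-sections for the basolateral marker bestrophin-1. Summed fluorescence F grows with signal area A, so normalize each side: P = (F/A)basolateral ÷ (F/A)apical. Even distribution gives one, and correct polarity gives more. Rank supports by mean P across donors.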